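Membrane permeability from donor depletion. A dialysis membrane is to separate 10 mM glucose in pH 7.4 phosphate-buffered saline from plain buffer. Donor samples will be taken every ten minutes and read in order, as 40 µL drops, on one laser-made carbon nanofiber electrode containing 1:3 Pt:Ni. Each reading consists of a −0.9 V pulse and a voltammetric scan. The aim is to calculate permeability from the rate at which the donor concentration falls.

The calculation credits every decrease in signal to transport. At 10 mM glucose, however, a reused electrode of this kind gives progressively less oxidation current, negative pulse notwithstanding. That decline can pass for depletion and inflate the permeability.

End each scan with a 60 s hold at −0.2 V versus Ag/AgCl, and exchange the drop afterwards. Holds at 0 or +0.2 V maintain the response less effectively. Dilute samples into the calibrated range, treat the standards to the same hold, and fit the depletion curve only to readings collected in this way.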